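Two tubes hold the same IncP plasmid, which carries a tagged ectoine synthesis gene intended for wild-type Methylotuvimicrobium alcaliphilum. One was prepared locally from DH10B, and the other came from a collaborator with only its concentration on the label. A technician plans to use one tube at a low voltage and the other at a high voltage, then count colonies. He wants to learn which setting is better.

A colony appears only if DNA enters a surviving cell, stays intact, establishes itself and reaches the plate. As a rough model,

N = m × f × U × S × R,

where m is micrograms of DNA, f is the fraction plated, U is deliveries into surviving cells per microgram, S is the chance of staying intact and R is the chance of establishment. Efficiency, N / (m × f), therefore measures U × S × R.

Voltage acts mainly on U. In this species, however, plasmid from E. coli lacking Dcm methylation, or both Dam and Dcm, can give no colonies, possibly because cutting drives S toward zero. That mechanism is unproven, but raising U cannot rescue a product containing a zero. The technician could thus mistake a host effect for a voltage effect.

It follows that he should use the Dam⁺ Dcm⁺ DH10B preparation at both voltages, over about three trials, with no-DNA controls and PCR confirmation.

The native plasmid may separately lower R for IncP vectors. Conjugation also depends on R, so persistently poor yields justify testing a cured recipient.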